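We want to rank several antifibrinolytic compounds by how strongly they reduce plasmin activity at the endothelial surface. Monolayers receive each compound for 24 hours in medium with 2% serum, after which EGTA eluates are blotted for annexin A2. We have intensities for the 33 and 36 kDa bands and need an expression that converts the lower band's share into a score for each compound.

The serum is the telling detail, because even 2% can apparently supply chymotrypsin-like activity. It and plasmin seem to cut five residues apart, so both feed one apparent band.

Assume, for illustration, first-order cleavage of a fixed pool, with rate constants c and p for the two activities. The intact fraction after time t is F = exp[−(c + p)t], so −ln F = (c + p)t.

The lower band therefore reports a sum. If c dominates, even perfect plasmin inhibition barely changes it. Removing only c leaves p, and F approaches 1 only when both vanish.

It follows that every scoring well needs fresh 30 µM chymostatin from the start. A reference well also receives 0.66 µM α2-antiplasmin and should give almost solely 36 kDa protein. Using a C-terminal antibody, calculate F as the 36 kDa signal over all forms, including any near 31 kDa. Then pt ≈ ln(F_reference/F_sample), and smaller values mean stronger inhibition.

Treat rankings as provisional, since the underlying evidence is qualitative and from one line. Check uninhibited and antiplasmin-only wells, and blot the medium, because plasmin inhibition can increase release.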